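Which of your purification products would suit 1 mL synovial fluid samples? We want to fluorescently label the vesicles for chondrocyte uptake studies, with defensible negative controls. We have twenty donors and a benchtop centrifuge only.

I don't sell products, but I'd choose a gravity size exclusion column such as Izon's qEV1, which takes 1 mL and needs no ultracentrifuge. The 70 nm version removes more lipoprotein, while the 35 nm version recovers more small vesicles. Self-packed Sepharose CL-2B is a cheaper option for twenty donors. Avoid precipitation kits, which bring down protein that also takes up label.

Clear the fluid at 2,000 to 3,000 g for 15 minutes, ideally before freezing. Digest with hyaluronidase, starting around 30 U/mL for 30 to 60 minutes at 37 °C, because viscous fluid runs badly. Spin at 10,000 g for 20 minutes, run the column and concentrate the vesicle fractions in a 100 kDa centrifugal filter.

Label with 20 to 40 µM CFSE for one to two hours at 37 °C, then remove free dye on a second column. A far-red amine-reactive dye is better if your chondrocytes autofluoresce. PKH dyes form particles that mimic vesicles.

For controls, take buffer containing hyaluronidase and dye through the whole process, and include unlabeled vesicles, cells held at 4 °C and a sample treated with 1% Triton before cleanup. Count that last one as a negative only after checking that its eluate has lost most of its particles and fluorescence, since surviving vesicles or labeled aggregates can pass through the column and keep it bright. If they remain, try a longer lysis in a larger volume. Pilot everything on pooled spare fluid first, and if material is tight, affinity capture with Fujifilm's MagCapture kit is worth comparing for purity.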